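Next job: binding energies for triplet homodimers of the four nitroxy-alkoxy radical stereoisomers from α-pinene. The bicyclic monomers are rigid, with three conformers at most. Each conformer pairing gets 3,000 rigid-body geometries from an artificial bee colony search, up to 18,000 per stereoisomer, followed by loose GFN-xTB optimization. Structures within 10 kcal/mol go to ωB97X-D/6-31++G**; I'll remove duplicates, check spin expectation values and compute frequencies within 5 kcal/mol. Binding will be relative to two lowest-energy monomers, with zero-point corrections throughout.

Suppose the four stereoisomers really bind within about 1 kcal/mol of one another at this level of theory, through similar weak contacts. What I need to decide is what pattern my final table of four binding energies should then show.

Uneven sampling could create differences between isomers if one search missed its best contact by a kcal/mol or more. With rigid monomers, though, 3,000 geometries for each of at most six pairings is reasonable coverage. The 10 kcal/mol window is also generous compared with likely xTB ranking errors among similar weak complexes.

The xTB step does more than tidy the packing, because it also frees the covalent bonds. Run as a singlet, it could join the radical oxygens into a peroxide, so pass it two unpaired electrons explicitly. These radicals can also undergo β-scission and lose NO2, giving low-energy products that could displace intact dimers from your window while still passing the spin check. That requires the barrier to vanish during a downhill optimization, so I would expect occasional strays at most. A connectivity check before the energy cut removes them.

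Basis set superposition will deepen the binding, but similarly for all four, and it is already part of your stated level of theory.

Your table should therefore show four similar binding energies, spanning about 1 kcal/mol, with no meaningful outlier. Report them as comparable without interpreting their order. An entry several kcal/mol away would call for inspecting its bonding and monomer reference.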